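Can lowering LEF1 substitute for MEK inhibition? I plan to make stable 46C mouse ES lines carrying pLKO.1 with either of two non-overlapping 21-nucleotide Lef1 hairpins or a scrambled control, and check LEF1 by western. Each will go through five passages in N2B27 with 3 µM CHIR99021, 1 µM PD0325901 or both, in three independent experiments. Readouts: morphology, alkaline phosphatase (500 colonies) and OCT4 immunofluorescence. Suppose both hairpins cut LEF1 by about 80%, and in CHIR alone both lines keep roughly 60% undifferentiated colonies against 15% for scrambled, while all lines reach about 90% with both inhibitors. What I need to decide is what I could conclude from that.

I'll follow the hairpin first. It is processed into a guide that cuts Lef1 mRNA, but its seed can also repress other transcripts. Could that explain the rescue? Two non-overlapping hairpins should have different seeds, so each would have to hit some other differentiation gene and happen to give the same fourfold effect. With LEF1 demonstrably down in both, I find that unlikely.

Then I follow the cells. Five passages tend to leave differentiated cells behind, enriching for those that self-renew. That could inflate the percentages, but scrambled cells undergo the same handling and reach only 15%. All lines reach 90% with both inhibitors, so the control isn't simply a poor line. At the final count, alkaline phosphatase alone could flatter early differentiating colonies, but morphology and OCT4 guard against that.

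I would conclude that lowering LEF1 partly substitutes for MEK inhibition in CHIR-treated 46C cells over five passages. The rise from 15% to 60% closes 45 of the 75 percentage points, or about 60% of the gap. The shortfall could reflect the remaining 20% of LEF1 or other effects of MEK inhibition, which a knockout would help distinguish. I couldn't yet claim full replacement, retained developmental potency, or that PD0325901 normally acts through LEF1.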